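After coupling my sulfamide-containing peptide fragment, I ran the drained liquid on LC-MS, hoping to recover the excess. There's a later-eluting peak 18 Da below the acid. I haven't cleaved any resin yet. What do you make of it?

Most likely your activated fragment has cyclised with loss of water. That doesn't mean the coupling failed, because the excess had nothing else to do, but it may have competed. I'd consider these possibilities:

1. If the sulfamide is attached directly to the C-terminal residue, its nitrogen has probably attacked the activated carboxyl to give a cyclic N-acyl sulfamide, typically a sulfahydantoin. Treat that as a dead end for coupling.
2. If that residue is joined through an ordinary amide, an oxazolone is the better bet. It still couples but epimerises readily, so keep base to a minimum.
3. An active ester could be fragmenting in the source to give the same ion. Look for its heavier parent at that retention time.

To distinguish them, treat a drop of the liquid with excess benzylamine and rerun it after 15 minutes. An oxazolone or active ester should give the benzylamide, 89 Da above the acid, whereas the cyclic sulfamide should largely persist.

Before deprotecting or capping, cleave a few milligrams of washed resin and look for product, uncoupled chain and any second peak with the product's mass, which would suggest epimerisation. If your fragment is a tripeptide with an unsubstituted central azasulfurylglycine, it can also break apart and attach only its N-terminal residue. That product is lighter than the target by 94 Da plus the fragment's C-terminal residue mass. A Kaiser test, or chloranil for a secondary amine, quickly shows uncoupled amine but misses this deletion. If the coupling is complete and clean by LC-MS, carry on.

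If you find the deletion, start again on fresh resin, with Fmoc on the fragment's sulfonyl-bound hydrazide nitrogen and Alloc on its N-terminus. If the coupling is merely incomplete, recouple with about 1.5 equivalents each of fresh fragment, Oxyma and DIC, without base. Add the DIC last, with the resin already present, since any preactivation gives cyclisation a head start. Two small charges are better than one large one. Should ring closure still win, protect the offending nitrogen or lengthen the fragment by one residue at its C-terminus.

As for recovery, dilute with ethyl acetate, wash with dilute citric acid and brine, and purify only if plenty of acid remains. Check its stereochemical purity before reuse, because acid that has been through an oxazolone may be partly epimerised.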